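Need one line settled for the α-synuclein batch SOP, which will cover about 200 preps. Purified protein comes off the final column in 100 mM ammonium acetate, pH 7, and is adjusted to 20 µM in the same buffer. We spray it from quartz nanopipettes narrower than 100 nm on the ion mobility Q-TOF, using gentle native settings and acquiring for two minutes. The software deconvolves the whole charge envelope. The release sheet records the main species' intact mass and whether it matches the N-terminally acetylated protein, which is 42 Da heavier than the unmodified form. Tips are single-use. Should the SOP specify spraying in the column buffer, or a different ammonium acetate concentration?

The instrument records a series of mass-to-charge peaks, and the release sheet reduces them to one mass, about 14,502 Da for acetylated α-synuclein against 14,460 Da for the unmodified protein. Buffer concentration matters only if it shifts that mass, obscures the difference or prevents a usable spray.

Ionic strength and emitter size can alter the charge distribution of a disordered protein and its apparent balance of compact and extended forms. That would matter for a conformational measurement. Here every charge state carries the same covalent mass and the whole envelope is deconvolved, so moving intensity between states leaves the result unchanged. At charge 10, the two forms are separated by 4.2 m/z units, comfortably within the resolving power of a Q-TOF.

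Adducts are the more direct threat, because gentle settings can preserve them. One potassium adds about 38 Da and two sodiums add about 44 Da, both near the acetyl increment. However, ordinary calibration distinguishes these from 42 Da, and sodium adducts appear as a ladder beginning at 22 Da. Very narrow emitters also produce small droplets that reduce salt adduction. Ammonium acetate is volatile, and 100 mM is a routine concentration for native spraying, so residual adducts are unlikely to displace the main species.

The remaining issue is reliability across 200 preps. Narrow tips can clog, and protein can adsorb to quartz, but purified protein at 20 µM should provide ample signal for two minutes. Single-use tips eliminate carryover, and a blockage produces an obvious loss of signal without creating a false mass. Changing the concentration would add a handling step to every batch with no expected improvement in the recorded result.

The SOP should read: "Spray at 20 µM in the column buffer, 100 mM ammonium acetate, pH 7." Confidence is high that this is suitable for the intact-mass acetylation check.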